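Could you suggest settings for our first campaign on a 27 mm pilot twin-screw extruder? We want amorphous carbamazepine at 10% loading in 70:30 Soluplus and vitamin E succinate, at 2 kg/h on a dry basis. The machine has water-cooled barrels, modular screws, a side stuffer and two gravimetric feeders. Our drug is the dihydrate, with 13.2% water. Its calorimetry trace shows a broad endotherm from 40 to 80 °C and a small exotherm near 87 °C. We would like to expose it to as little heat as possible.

Most people would first tumble everything together and send it through progressively hotter zones. Your exotherm argues against that. It suggests that water loss leaves the drug briefly disordered, and so easier to dissolve, until it recrystallizes near 87 °C. In a preblend, that opportunity can pass while the polymer is still too stiff to take it up. Above all, have a cooled melt waiting when the drug enters.

1. Confirm that the trace belongs to the lot you will use, since preparation affects this behavior. Keep that lot fully hydrated, because anhydrous crystals act as seeds.

2. Feed only Soluplus and vitamin E succinate at the throat, at 1.8 kg/h. Melt them through two kneading blocks at about 140 °C.

3. Set the side port, later barrels and die near 60 °C. Probe the arriving melt, which can run 5–10 °C hotter, and possibly more at your scale. It must stay below recrystallization.

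4. Check rheology and torque, adjusting the plasticizer to reach roughly 1,000–10,000 Pa·s. Do not rely on released water to thin the melt.

5. Meter the dihydrate through the side stuffer. Its rate is dry throughput × drug fraction / (1 − water fraction), or 2,000 × 0.10 / 0.868, about 230 g/h.

6. Put a 90° kneading block immediately after that port, so the drug is dispersed as it dehydrates. Follow it with long-pitch conveying elements, and aim initially for about a minute from port to die.

7. Repeat with anhydrous drug at 200 g/h and otherwise identical settings. Examine both products by polarized light microscopy, which catches crystals that diffraction and calorimetry miss.

If crystals persist, strengthen the early mixing or reduce loading before raising the temperature. Support for this approach is limited to this drug and matrix on a smaller machine, so establish your own screw speed, and measure residual water, dissolution and storage stability.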